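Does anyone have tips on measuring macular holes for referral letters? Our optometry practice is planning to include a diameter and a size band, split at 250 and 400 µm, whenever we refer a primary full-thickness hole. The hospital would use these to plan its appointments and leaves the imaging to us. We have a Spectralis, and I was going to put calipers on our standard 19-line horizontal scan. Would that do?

Best answer: Take a radial scan before the patient leaves. Your standard pattern reads about 50 µm smaller on average, and about one hole in five would land in a different band. Center 24 radial sections on the hole manually, find the section where it is widest, and measure the narrowest gap there, parallel to the pigment epithelium and avoiding any operculum. Don't just add 50 µm to the raster value, as the difference varies widely between eyes. Put the radial diameter and its band in the letter, and name the scan mode beside them.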